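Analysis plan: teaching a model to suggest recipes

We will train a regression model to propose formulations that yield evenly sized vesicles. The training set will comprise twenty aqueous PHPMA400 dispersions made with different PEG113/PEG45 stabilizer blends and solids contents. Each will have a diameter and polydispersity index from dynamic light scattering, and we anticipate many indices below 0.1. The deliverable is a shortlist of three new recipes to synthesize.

The shortlist depends on the training target. In this system, sphere and vesicle mixtures can give indices as low as uniform vesicles, so minimizing the index risks rewarding mixtures. Light scattering will therefore serve only for screening.

Every dispersion will be classified by transmission electron microscopy, with mixed shapes labeled as failures. For pure vesicles, we will fit small-angle X-ray scattering data and train on the standard deviation of the mid-membrane radius divided by its mean. We will shortlist the three recipes predicted to give pure vesicles with the smallest spreads.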